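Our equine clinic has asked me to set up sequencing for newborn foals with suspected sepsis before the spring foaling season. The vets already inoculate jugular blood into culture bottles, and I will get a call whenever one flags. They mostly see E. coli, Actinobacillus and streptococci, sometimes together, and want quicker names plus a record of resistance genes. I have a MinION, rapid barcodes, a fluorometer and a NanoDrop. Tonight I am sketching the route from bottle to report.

I should extract the broth just as it leaves the bottle, using a kit with inhibitor removal, and leave the horse DNA for the computer. My instinct was to get rid of the foal's cells, but incubation has done the enriching for me. If horse DNA makes up a fraction h of the bases, removing all of it multiplies my useful output by 1/(1−h). For a host share somewhat over a third, that comes to about 1.6. Against that modest return, depletion can leave dirty DNA that wipes out the pores, and cleanup may not fix it.

This will be my routine.

1. I will withdraw 1–1.5 mL within about a day of the flag.
2. I will follow QIAamp BiOstic Bacteremia as written, including pelleting and bead beating. No slow spin, selective lysis or wash comes first.
3. I will take concentration from the fluorometer and both ratios from the NanoDrop, since a respectable A260/280 can hide an unusable extract.
4. If A260/230 reads less than 2.2, or A260/280 less than 1.8, I will use 1.8× AMPure XP beads and read it again. Stubborn failures get left out, because they could spoil the other foals' results.
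5. I will barcode 200 ng apiece, up to about twelve per flow cell, without adaptive sampling, whose early benefit does not last.
6. I will map against the horse genome, set those reads aside and classify the rest.
7. For resistance genes, I will run until each organism's bases reach 25 times its genome size. The vets will still need conventional susceptibility tests.

I am borrowing expectations from human cultures, and the purity thresholds are rules of thumb. I will start with a few bottles and negative controls, track the pores, measure h and check the names against our plates. Only if horse DNA holds back coverage will I try depletion, splitting samples across separate flow cells and judging by microbial bases per hour.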